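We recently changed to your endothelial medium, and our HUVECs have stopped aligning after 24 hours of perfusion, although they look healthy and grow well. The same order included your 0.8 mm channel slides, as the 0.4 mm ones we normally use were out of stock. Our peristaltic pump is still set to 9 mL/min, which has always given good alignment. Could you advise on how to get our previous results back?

The most likely cause is the taller slide. Wall shear stress falls roughly with the square of channel height, so at the same width and 9 mL/min, your cells receive only about a quarter of their previous shear. That can leave them healthy but unaligned.

1. Raise the flow to about 36 mL/min for the 0.8 mm slides. Check the exact value against the shear tables for both slides, as the true ratio may be slightly under four.
2. Measure the delivered flow by collecting the outflow for a minute with a spare slide connected. You may need wider pump tubing, a pulse damper and enough medium to keep the intake submerged.
3. Start with a confluent monolayer and increase the flow in steps over 30 to 60 minutes. The taller channel holds twice the volume, so halve the seeding concentration to keep the same number of cells per area.

If your pump cannot deliver that rate smoothly, 0.6 mm slides of the same width would need about 20 mL/min, or you can return to 9 mL/min once the 0.4 mm slides are available.

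Should alignment still be poor at matched shear, please compare your previous medium with the new one on the same batch of cells. Serum and growth factor levels can affect alignment, so match those first if only the old medium works.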